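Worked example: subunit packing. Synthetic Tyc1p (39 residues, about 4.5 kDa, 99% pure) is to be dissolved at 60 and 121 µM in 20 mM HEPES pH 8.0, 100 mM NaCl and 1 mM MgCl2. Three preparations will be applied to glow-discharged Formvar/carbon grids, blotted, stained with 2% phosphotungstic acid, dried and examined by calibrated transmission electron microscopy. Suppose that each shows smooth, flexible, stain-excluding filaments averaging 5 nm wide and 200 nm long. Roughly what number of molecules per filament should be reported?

Before we divide one volume by another, let's ask whether the filaments are peptide. Dried salts, stain and film defects can all make linear features, and they would have to account for most of what we measured to undermine the calculation. But phosphotungstate deposits are electron-dense, salts tend to dry as crystals or irregular patches, and film wrinkles or cracks usually vary in width. Smooth, flexible, stain-excluding threads with a consistent 5 nm width in three preparations fit a peptide polymer much better. A buffer-only grid is a cheap confirmation, but we would expect it to be clear. With 99% pure synthetic material, a contaminating polymer is also unlikely.

Now we treat a filament as a solid cylinder with a radius of 2.5 nm and a length of 200 nm. Its volume is π × 2.5² × 200, or about 3,900 nm³. Protein occupies roughly 1.21 nm³ per kDa, so a 4.5 kDa molecule takes up about 5.4 nm³. Dividing gives about 720 molecules, or 3.6 per nanometre. The two starting concentrations don't enter into this, because we are working from the measured dimensions.

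Our larger uncertainty is the cross-section. Stain outlines the width only approximately, and the count depends on its square, so true diameters of 4 or 6 nm would give about 460 or 1,040 molecules. Flattening during drying or loose packing would put the real count below our estimate. These effects could plausibly amount to a factor of two, which limits our precision but leaves the scale intact.

We should report roughly 700 molecules per average filament, or about 3 MDa, labelled as a geometric estimate that assumes a solid, close-packed cylinder. An exact stoichiometry would need a mass-per-length measurement.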